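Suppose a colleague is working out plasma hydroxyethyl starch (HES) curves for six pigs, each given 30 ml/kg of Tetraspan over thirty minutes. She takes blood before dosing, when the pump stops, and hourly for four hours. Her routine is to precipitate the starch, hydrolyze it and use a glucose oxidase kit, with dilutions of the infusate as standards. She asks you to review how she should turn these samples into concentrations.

Her readout needs changing, starting with the sample taken when the pump stops. In such pigs, the enzymatic result can already be about a fifth below a total-glucose result, and the gap lasts at least four hours. She risks underestimating both the peak and everything after it. The kit misses substituted glucose, and the likely explanation is that lightly substituted starch is removed while the infusion is still running.

One workable procedure is as follows.

1. Boil 1 ml plasma with 0.5 ml of 35% KOH for 60 minutes.
2. Add 12 ml absolute ethanol, chill on ice for 60 minutes, and centrifuge for 60 minutes at 3000 rpm.
3. Boil the pellet for 50 minutes in 5 ml of 2N HCl, cool, neutralize with 5 ml of 2N NaOH, and filter.
4. In a fume hood, boil 0.5 ml hydrolysate with 5 ml of 0.6 M o-toluidine in acetic acid for 20 minutes. Cool and read at 405 nm against identically treated standards.

This counts substituted glucose too, which is the basis for expecting better accuracy. She should use it at every time point and never rescale the kit from the first post-infusion sample.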